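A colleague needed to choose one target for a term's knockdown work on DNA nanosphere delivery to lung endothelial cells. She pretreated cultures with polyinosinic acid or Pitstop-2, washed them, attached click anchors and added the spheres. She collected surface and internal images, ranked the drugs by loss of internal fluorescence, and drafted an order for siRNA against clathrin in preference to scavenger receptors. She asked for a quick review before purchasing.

Hold the order until the surface images are analysed. Either pretreatment may have lowered binding along with uptake, despite the click anchors, so her ranking could partly reflect which drug disturbed attachment more.

She should calculate treated-to-vehicle ratios for both background-corrected signals per cell. A target gains support when the internal ratio falls well below the surface ratio, while parallel drops leave it unproven. Binding loss is poorly characterised across systems, so she should also titrate spheres on vehicle cells and favour the target whose inhibitor lowers uptake at equal surface signal.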